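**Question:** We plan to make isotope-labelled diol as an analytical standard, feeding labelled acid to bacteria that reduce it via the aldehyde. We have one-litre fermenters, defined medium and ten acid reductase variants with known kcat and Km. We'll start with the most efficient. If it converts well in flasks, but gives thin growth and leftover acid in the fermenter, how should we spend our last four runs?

**Best answer:** You're starting one stage at its most forceful setting, with nothing gentler for comparison. Unwanted effects can grow faster than the wanted one, so the best yield often lies partway up. People curing droplets into microgels meet this when plenty of initiator powder gives erratic particles, probably because its surfactant disturbs droplet formation.

Your setting is the rate of aldehyde production. If that outruns removal, aldehyde may harm cells or be oxidized back to acid, and flasks may carry too little flux to show it. You could read the acid as evidence of a sluggish enzyme, and waste label on something faster still.

Try going down. A variant with around a tenth of wild-type efficiency can win in a fermenter despite looking average in flasks, though support for this is slim. Keep everything that grows normally and roughly matches wild-type flask titer, even with extra residual acid. Use your kinetics to pick the slowest, then add the best flask producer, one in the biggest activity gap, and wild type. Better growth and conversion at lower activity would point to overload.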